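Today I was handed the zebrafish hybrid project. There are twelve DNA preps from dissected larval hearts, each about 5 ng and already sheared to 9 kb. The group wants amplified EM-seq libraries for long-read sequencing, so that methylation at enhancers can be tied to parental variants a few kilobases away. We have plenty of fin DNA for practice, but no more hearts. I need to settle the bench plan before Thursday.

What I need most is distinct strands that remain whole from adapter to adapter. At 9 kb, the routine denaturation worries me: 85 °C in 20% formamide probably breaks templates that no amount of PCR will restore.

I can trade heat for solvent. After protection and beads, I'll elute in 6.6 µL, concentrating everything if I overshoot, and add 13.4 µL formamide. That two-thirds mixture gets 80 °C for ten minutes, then immediate chilling.

Must I remove the formamide? No, APOBEC copes with 13.4%, which is what remains once its reagents bring the volume to 100 µL. I'll purify after deamination, amplify with KOD One, and clear short products with 0.85 volumes of ProNex.

I expect better yield, but the evidence is narrow and I can't assume the same gain in fish. I'll split fin DNA into 5 ng portions and run both conditions with the same cycle count, then compare duplicates and covered CpGs at equal depth. An unmethylated spike-in will show whether failed deamination is inflating my calls.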